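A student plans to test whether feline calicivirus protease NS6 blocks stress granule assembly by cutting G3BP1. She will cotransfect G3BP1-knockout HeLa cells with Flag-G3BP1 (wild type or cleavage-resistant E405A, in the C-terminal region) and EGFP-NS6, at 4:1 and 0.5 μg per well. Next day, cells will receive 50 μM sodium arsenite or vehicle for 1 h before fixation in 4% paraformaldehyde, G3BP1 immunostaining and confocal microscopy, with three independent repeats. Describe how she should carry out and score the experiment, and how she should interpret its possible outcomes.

The two constructs could differ in granule competence as well as cleavability. The Flag tag is shared, and one substitution outside the dimerization domain is unlikely to cripple assembly. Such a defect would also reduce granules, so it could hardly mimic rescue. Testing each construct without active protease checks this.

Detection might not cancel, because only wild type should be cut. An antibody recognizing the N-terminal portion avoids mistaking epitope loss for granule loss, while an independent marker such as eIF3 reveals granules supported by the remaining G3BP2.

She should pair each construct with EGFP-NS6 or EGFP alone, with and without arsenite, confirming that this modest dose induces granules and checking cleavage by immunoblot. On coded images, she should score the percentage of granule-positive cells among those expressing both proteins at comparable, moderate levels, using vehicle wells to reveal granules caused by overexpression.

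The likeliest outcome is that NS6 suppresses granules with wild type but largely spares E405A, supporting inhibition through cleavage. Suppression of both, with E405A intact, suggests another mechanism. Suppression of neither means cleavage was incomplete or insufficient to block assembly. Failure of E405A without NS6 would make that comparison uninformative.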